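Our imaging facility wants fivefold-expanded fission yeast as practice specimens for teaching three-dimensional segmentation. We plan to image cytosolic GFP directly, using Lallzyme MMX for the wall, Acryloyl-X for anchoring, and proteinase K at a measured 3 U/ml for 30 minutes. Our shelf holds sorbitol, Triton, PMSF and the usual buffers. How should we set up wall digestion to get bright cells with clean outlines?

Best answer: You have a crude enzyme mixture working upstream of a digestion with almost no reserve. Such mixtures do more than their labels say, and a gentle later treatment may succeed only because some of its work has already been done. Make the first step more selective, and the second can fall short.

Lallzyme carries a weak protease, and with GFP to preserve, you might naturally reach for the PMSF. But cells must have their protein framework broken up before they can swell with the gel. At your proteinase K dose, inhibitor in the wall digest leaves them unexpanded, distorted or only partly enlarged. Your trainees would be tracing preparation artefacts. The evidence is qualitative, but the likely explanation is that Lallzyme supplies part of the necessary proteolysis.

So leave its protease active. Digest about 6 OD units of fixed cells in 1 ml of citrate/phosphate buffer, pH 5.8, with 1.2 M sorbitol for two hours at 30°C. Start at 100 mg/ml Lallzyme and confirm the dose for your lot. For brightness, keep Triton away until the proteinase K step, since unpermeabilized cells lose little signal to Lallzyme, and add 0.05% fresh glutathione to the gel to scavenge radicals during polymerization.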